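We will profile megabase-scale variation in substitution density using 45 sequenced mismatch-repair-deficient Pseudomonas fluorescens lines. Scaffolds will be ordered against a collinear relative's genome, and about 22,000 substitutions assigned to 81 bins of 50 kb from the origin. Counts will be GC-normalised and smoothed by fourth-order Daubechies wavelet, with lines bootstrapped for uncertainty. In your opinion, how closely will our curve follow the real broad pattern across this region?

Your curve should follow the real broad pattern closely across the 4.05 Mb covered, probably to within a few percent of the mean density.

There will be about 270 substitutions per bin, giving roughly 6% counting noise. Smoothing over the equivalent of five to ten bins reduces that to roughly 2–3%, so regional rises and falls of 10–20% should be clear.

The choice of 50 kb bins is arbitrary, but it could only distort features comparable in size to a bin. A megabase feature spans 20 bins, so halving or doubling their width, or shifting their boundaries, would leave essentially the same curve at the same physical smoothing scale. Narrow hotspots will be averaged away, which suits your purpose.

The collinear relative provides a sound basis for ordering scaffolds, GC normalisation accounts for regional differences in base composition, and bootstrapping lines shows whether peaks are shared across independent replicates. As usual with wavelet smoothing, the two ends will be less well constrained than the interior. The design is well suited to the question.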